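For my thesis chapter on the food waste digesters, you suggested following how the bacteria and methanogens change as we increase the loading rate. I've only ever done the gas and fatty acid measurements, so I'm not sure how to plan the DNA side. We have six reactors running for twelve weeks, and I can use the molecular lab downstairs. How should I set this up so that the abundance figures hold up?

I'd pair 16S amplicon sequencing with qPCR, because percentages alone can show methanogens falling when bacteria have simply multiplied.

- If possible, ramp three reactors and hold three at baseline loading. The reactor is your replicate, so analyse the dates as repeated measures.

- Sample weekly alongside your gas and fatty acid measurements, including twice before the ramp. Mix well, sample just before feeding and freeze three aliquots at −80°C. Take extras if acids climb.

- Extract about 0.25 g of weighed digestate with one bead beating soil kit, randomising batches and including blanks.

- Sequence with the updated 515F/806R primers, aiming for 30,000 to 50,000 reads each, and include a mock community containing methanogen DNA. Add archaeal primers if methanogen reads are too sparse.

- Run triplicate qPCR for bacterial 16S and the methanogen gene mcrA, with standard curves at 90 to 110% efficiency. Compare tenfold and hundredfold dilutions, since digestate often inhibits PCR.

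- If a conclusion rests on one group's share, check it by group-specific qPCR on a few of the same extracts. Templates compete during PCR, so read shares can run high or low whatever the predicted primer coverage.

Report gene copies per gram of digestate and per gram of volatile solids, as copies aren't cell counts. Before starting, ask someone downstairs to take you through two practice samples, with a known cell spike to check extraction recovery.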